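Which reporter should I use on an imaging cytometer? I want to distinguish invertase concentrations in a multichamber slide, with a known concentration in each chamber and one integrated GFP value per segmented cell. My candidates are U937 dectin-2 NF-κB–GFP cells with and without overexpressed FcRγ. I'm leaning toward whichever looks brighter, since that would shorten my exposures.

Choose by channel capacity, which tells you how much a cell's fluorescence can reveal about its dose. FcRγ overexpression makes these cells brighter and more sensitive, but it brings a high baseline, more noise and a loss of nearly half their capacity. Those are properties of the cells, so they will follow you from a flow cytometer to a camera.

Image each candidate at nine or ten concentrations, including a ligand-free chamber, until you have roughly 100,000 cells per candidate. Hold exposure constant across each series, correct uneven illumination and avoid saturated pixels.

Next, sort the cell intensities into bins and build a dose-by-bin table. Mutual information is I = H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p. Maximize I over the dose probabilities, for example with the Blahut–Arimoto algorithm, to get capacity. Small image sets bias it upward, so draw subsets of different sizes N, plot capacity against 1/N and report the fitted intercept. Permuting the dose labels among cells should bring it near zero.

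Load your slides with the higher-capacity cells, even if they need longer exposures.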